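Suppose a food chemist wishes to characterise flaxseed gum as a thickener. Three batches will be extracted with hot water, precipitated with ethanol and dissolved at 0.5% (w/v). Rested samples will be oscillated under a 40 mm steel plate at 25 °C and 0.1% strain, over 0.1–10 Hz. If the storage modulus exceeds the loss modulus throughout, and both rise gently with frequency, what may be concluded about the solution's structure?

Let's sketch the possibilities. An ordinary polymer solution has the loss modulus on top at low frequency, with the storage modulus climbing steeply to cross it. A weak network keeps the storage modulus on top, with both changing slowly. Our curves have the second shape, so we ask whether the measurement could have produced it.

The method was developed on materials such as polymer melts and gels, and assumes that the oscillation leaves them undisturbed. Could we be breaking a delicate network? Polysaccharide networks usually stay linear up to strains of several percent or more, and we are at 0.1% with rested samples. Damage would also push the response towards a liquid, so it would not explain elastic dominance.

Those materials also give plenty of torque, whereas ours is soft. A modulus of 1 Pa would give roughly 13 nN·m here, which is near the lower limit of many instruments. But noise would give scattered points, and inertia would give an apparent modulus changing roughly with frequency squared. Smooth, gentle rises in both moduli across three batches argue against either dominating.

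Finally, we assume that the torque comes from the bulk. Co-extracted protein could form an elastic skin at the rim, which can matter if the moduli are only a few pascals or less. In that range we would confirm them with a different plate diameter. Still, flaxseed gum contains large, associating arabinoxylans, so a bulk network is the natural explanation.

We can conclude that the gum behaves as a weak gel at 0.5% and 25 °C, consistent with a physical network of associated and entangled chains that persists over 0.1–10 Hz. The sweep does not identify the bonds involved, or show that the network is permanent over longer times.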